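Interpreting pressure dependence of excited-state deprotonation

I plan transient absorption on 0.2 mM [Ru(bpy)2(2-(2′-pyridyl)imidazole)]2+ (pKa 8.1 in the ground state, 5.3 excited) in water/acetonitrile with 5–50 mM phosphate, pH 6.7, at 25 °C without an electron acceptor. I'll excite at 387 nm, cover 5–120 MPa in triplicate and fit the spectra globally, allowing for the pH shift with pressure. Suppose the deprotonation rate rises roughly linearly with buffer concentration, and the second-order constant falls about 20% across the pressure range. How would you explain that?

At pH 6.7 the complex is about 96% protonated in the ground state. Excitation lowers its pKa to 5.3, making proton transfer to HPO₄²⁻ favourable. The slope of the observed rate against buffer concentration gives the second-order constant, and its pressure dependence gives the activation volume through ΔV‡ = −RT(∂ln k/∂P).

A 20% fall over 115 MPa at 298 K corresponds to roughly +5 cm³/mol, so the transition state, including its solvent, occupies slightly more space than the separate reactants. That fits the charges. A 2+ complex and a 2− base come together and react to give singly charged products. Highly charged ions pack solvent tightly around themselves, and some of that solvent is released as charge is neutralised. Pressure opposes the expansion and slows the reaction.

Could specific association with phosphate change this reading? Strong binding would tend to make the rate level off as buffer increases, whereas yours stays roughly linear over a tenfold range. Weak ion pairing is simply the encounter step of the proton transfer, and its volume change is already included in the measured value.

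The result is therefore well explained by bimolecular proton transfer from the excited complex to HPO₄²⁻, with a small positive activation volume from partial desolvation. Report about +5 cm³/mol for encounter and transfer together, with the uncertainty from your fit of ln k against pressure.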